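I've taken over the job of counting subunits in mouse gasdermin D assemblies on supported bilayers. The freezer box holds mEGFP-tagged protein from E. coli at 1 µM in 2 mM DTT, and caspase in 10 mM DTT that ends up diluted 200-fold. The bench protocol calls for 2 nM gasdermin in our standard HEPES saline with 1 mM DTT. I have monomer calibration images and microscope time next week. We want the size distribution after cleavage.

If I follow that recipe, I may have little to count. At 2 nM protein, 1 mM DTT can suppress stable membrane binding, and swapping in TCEP or mercaptoethanol won't help. I'll omit it.

That leaves carryover. The gasdermin brings 2 mM ÷ 500 = 4 µM, and the caspase brings 10 mM ÷ 200 = 50 µM. I can't assume 54 µM is harmless, so I'll desalt both.

Are the cysteines even free? Cys192 can be acylated in E. coli. I'll block with N-ethylmaleimide, treat with hydroxylamine, capture the released thiols and blot, using C192A and a sample without hydroxylamine as controls.

For imaging, cleaved protein gets an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2 before I form the bilayer. Other groups don't all agree about reductants, so I'll run a 1 mM DTT sample myself, alongside uncleaved protein.

Spots per area come first, because failed assemblies may wash away without ever appearing as monomers. After that, I'll fit Gaussians at multiples of the monomer brightness and correct for dark mEGFP.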